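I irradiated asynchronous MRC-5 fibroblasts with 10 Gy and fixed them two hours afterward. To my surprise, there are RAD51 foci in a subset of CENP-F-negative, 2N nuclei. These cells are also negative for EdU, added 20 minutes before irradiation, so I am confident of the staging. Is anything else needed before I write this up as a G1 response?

Such nuclei can appear when cells irradiated in G2 or mitosis divide and pass damage to their daughters, even this soon after 10 Gy. Your staging would be correct, and EdU would miss them because their replication had already ended.

Repeat with sham and irradiated cultures, each given vehicle or 50 ng/mL nocodazole from one hour before irradiation until fixation. Compare the sham-subtracted G1 responses, excluding mitotic and 4N cells. If the response survives, G1 recruitment is supported. If it disappears while S/G2 foci remain, it was probably carried through division.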